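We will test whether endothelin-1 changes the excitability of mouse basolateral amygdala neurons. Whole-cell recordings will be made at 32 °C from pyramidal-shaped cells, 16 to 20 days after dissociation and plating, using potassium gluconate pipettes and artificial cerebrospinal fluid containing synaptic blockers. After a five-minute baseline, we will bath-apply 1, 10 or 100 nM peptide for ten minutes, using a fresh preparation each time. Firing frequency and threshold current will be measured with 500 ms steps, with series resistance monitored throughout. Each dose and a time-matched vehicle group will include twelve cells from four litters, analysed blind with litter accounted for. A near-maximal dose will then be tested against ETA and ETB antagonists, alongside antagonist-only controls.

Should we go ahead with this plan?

Most of the obvious objections are already answered by your design. Whole-cell dialysis can shift firing over fifteen minutes, but the time-matched vehicle group captures that. Endothelin-1 washes out poorly and desensitizes its receptors, which makes one dose per fresh preparation the right choice. Synaptic blockers limit network effects, and vasoconstriction is irrelevant in a dish. Any astrocytes present could respond through ETB and signal to neurons, although that would affect the explanation of an effect without making it false.

I am less comfortable with selecting pyramidal-shaped cells. That criterion works reasonably in a slice, where you can see that you are inside the basolateral amygdala and most neurons there are glutamatergic. After dissociation, the landmarks are gone, survival may have altered the proportions, and every cell has regrown its dendrites on a flat surface. Interneurons can then look pyramidal, as can GABAergic cells carried over from the neighbouring intercalated clusters or central nucleus.

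I cannot say how often this would happen in your cultures, but with twelve cells per group, three or four of another type could dilute a response or imitate a dose dependence. Blinding and accounting for litter would not remove that mixture. Spike width and adaptation offer only partial help, since not all inhibitory cells fire fast, and selecting on firing means selecting on your outcome.

Go ahead, with biocytin added to the pipette so that each recorded cell can be fixed and identified with a glutamatergic marker such as CaMKIIα alongside GAD67. Decide beforehand that the main analysis includes only cells positive for the former and negative for the latter, scored blind, and record until you have twelve per group. The doses, timing and antagonist experiments can stay as written.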